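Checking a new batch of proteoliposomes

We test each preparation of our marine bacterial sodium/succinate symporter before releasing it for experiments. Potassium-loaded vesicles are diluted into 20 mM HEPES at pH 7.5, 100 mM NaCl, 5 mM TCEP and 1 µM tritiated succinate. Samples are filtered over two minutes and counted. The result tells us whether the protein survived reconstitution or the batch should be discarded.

1. Change the reductant before using this recipe, because it could give near-background counts from healthy protein. TCEP has three carboxylates and outnumbers succinate 5,000-fold here. Its size is no protection, since a site may grip two carboxylates while the rest points into solvent.
2. Leave reductant out if the protein tolerates that. Otherwise, start with 5 mM β-mercaptoethanol, which has no carboxylates, or no more than 0.5 mM TCEP.
3. List any other ingredients with two or more acidic groups, including purification carryover. At millimolar levels, treat each as an inhibitor until tested.
4. Titrate each suspect alongside additive-free samples and protein-free liposomes, and adopt a level that leaves the initial rate unchanged. The suggested limits rest on one transporter, so ours may differ.
5. Match final pH, sodium and potassium throughout. TCEP hydrochloride acidifies buffers, and neutralising it adds ions.
6. If TCEP inhibits, try equimolar β-mercaptoethanol. Normal uptake then argues against reduction as the cause.
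7. Judge the batch only in the validated buffer, because inhibited and dead protein give the same counts.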